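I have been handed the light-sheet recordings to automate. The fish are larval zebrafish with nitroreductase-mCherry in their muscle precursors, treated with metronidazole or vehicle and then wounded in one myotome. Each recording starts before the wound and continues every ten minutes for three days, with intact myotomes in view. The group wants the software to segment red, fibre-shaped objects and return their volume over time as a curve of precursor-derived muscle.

My first thought is to threshold the red channel and sum everything long and thin. But that assumes a fibre can only get mCherry by fusion. Here the drug kills cells packed with it, and then we damage the fibres beside them. Those fibres can go red within hours and fade again, probably by taking up released protein. They would pass any shape filter, and my curve would show a burst of repair in the very fish that lost their precursors.

Can I subtract a control curve? I cannot, because vehicle wounds lack the dying cells and intact treated myotomes lack the injury. I need a history for each object.

First I will confirm that the acquisition settings stayed constant, register the volumes and link fibres across frames. Next I will tag everything red before the wound as pre-existing. Fibres that brighten within hours, only at treated wounds, and then dim will be tagged as probable uptake. I should compare their fading with the pre-existing fibres, so that I do not mistake bleaching for loss of label.

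Then I will use the vehicle wounds to find when lasting new label appears, which I expect from about one to two days, or later for large wounds. Only fibres in that class will enter the repair curve. For doubtful tracks, the ten-minute frames let me look for a mononucleate cell merging as its colour spreads along the fibre.

Survival needs its own output. I will count intact mononucleate cells against vehicle, reject fast-moving objects stuffed with debris as phagocytes, and ask for an independent reporter to reveal precursors the transgene misses.

Finally, I will report the excluded fibres and phagocytes beside the curve. Uptake has not been shown directly, and I do not know how much volume it adds, so I will plot that class separately. Persistent early label, or new label in uninjured fibres, will need another explanation.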